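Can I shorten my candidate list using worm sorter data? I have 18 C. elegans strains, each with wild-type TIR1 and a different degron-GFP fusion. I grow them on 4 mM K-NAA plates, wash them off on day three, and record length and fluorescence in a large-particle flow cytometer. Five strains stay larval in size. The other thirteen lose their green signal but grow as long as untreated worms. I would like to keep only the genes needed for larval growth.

**Best answer:** Run those thirteen on IAA before dropping any. The same strain can reach adulthood on K-NAA and arrest on IAA. Your fluorescence channel cannot identify such strains, because GFP may vanish equally quickly under both treatments.

Split synchronized animals among four kinds of plate: 4 mM IAA, matched ethanol (1% if your stock is 400 mM), 4 mM K-NAA, and plain medium. Put the TIR1-only parent through the same set to reveal toxicity. Measure at least 100 worms per condition daily through day four, using replicate plates, so that you can distinguish slow growth from arrest.

You also need a microscope. Confirm stages, check GFP loss in several tissues, and examine gonads, since a full-length adult can still be abnormal.

Keep any gene whose depletion reproducibly arrests worms on either compound while controls stay healthy. Label the rest "no requirement detected" only if both compounds give verified depletion and normal development. Neither auxin is always stronger, and too few targets have been compared to predict how many calls will change.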